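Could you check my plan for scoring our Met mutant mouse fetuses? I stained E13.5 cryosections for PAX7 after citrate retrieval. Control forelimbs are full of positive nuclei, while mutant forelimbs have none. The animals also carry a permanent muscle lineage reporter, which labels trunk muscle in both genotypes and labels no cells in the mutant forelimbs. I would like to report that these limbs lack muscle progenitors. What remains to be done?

Go ahead with your current stain. A blank result misleads when a mutation leaves cells in place but lowers their marker below detection, which bright littermates cannot rule out. Your lineage reporter settles that question. It works in the mutant, does not depend on current PAX7 levels, and shows no muscle lineage cells in the limb to be missed.

Score matched forelimb levels blind to genotype, treat each fetus as one replicate, and show the reporter beside PAX7. You can report that the progenitors are absent without further staining optimization.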